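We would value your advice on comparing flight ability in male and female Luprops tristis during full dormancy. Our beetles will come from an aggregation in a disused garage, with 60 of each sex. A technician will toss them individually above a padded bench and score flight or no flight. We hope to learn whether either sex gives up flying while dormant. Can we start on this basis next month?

Tossing is the customary test, but fully dormant L. tristis ignore it despite being able to fly, so both sexes could wrongly appear flightless. They fly en masse from a wet tile, although whether wetness or time to rouse is responsible remains unsettled. Stand an earthen tile clear of a tray's walls, half cover it with water, and add 20 randomly chosen beetles of one sex per run. Wait well past the slowest pilot takeoff. Compare fliers out of those tested, and dissect before attributing any failure to degenerated muscles.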